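A hasty reader of breast tumour data would label helper T cells carrying CD25 and CD127 as conventional, as they mostly are in blood. In tumours they can resemble regulatory cells, possibly because they are converting, and the mislabelling exaggerates clone sharing between lineages. A classification rule need not survive a change of tissue.

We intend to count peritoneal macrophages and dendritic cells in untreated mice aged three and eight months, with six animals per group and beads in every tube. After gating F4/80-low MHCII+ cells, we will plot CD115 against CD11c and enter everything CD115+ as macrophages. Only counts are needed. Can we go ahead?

This plan also borrows a rule that may gather in more than one kind of cell.

| Part | Tumour | Peritoneum |
|---|---|---|
| Rule | CD127 means conventional | CD115 means macrophage |
| Ambiguous cells | CD25+ CD127+ | CD115+ CD11c+ |
| Overcounted group | Conventional T cells | Macrophages |

An age-related gain in dendritic cells could thus be reported as a gain in macrophages.

The remedies differ. The tumour cells may be intermediates and are best kept as their own group, but the peritoneal double positives are a divisible mixture of macrophages and apparent dendritic cells. Before starting, add intracellular RELMα, since CD64 and CD206 cannot resolve them. Fix and permeabilise after cold surface staining, and set the boundary with a fluorescence-minus-one tube. For each animal, enter RELMα+ double positives as macrophages and RELMα− ones as dendritic cells.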